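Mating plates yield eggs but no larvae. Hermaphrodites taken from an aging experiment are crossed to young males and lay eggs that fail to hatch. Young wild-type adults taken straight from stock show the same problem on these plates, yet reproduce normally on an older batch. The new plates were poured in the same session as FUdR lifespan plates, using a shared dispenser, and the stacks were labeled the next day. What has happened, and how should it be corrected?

The new mating plates almost certainly contain FUdR, either carried over in the dispenser or because the unlabeled stacks were mixed up. FUdR blocks DNA synthesis, so adults keep laying but their embryos die. Stock animals failing only on the new batch rules out maternal age as the explanation.

Withdraw the whole batch and repeat the crosses on the older plates or freshly poured NGM. Use unexposed hermaphrodites and males, since recovery after uncontrolled FUdR exposure is unreliable. If the aging experiment itself uses continuous FUdR, raise a separate drug-free cohort for mating, transferring daily during laying. For day 4 crosses, that cohort can instead have one day on 25 µM FUdR from late L4, then drug-free plates, which can increase the yield.

To confirm the contamination, put a few young stock adults on plates from each stack overnight, alongside an old plate, then remove them and score hatching a day later. Whole stacks failing suggests mislabeling, while graded hatching suggests carryover. Test the lifespan plates too, because a swap could have left some without drug. If a clean pour also fails, remake it with fresh medium stocks and OP50.

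In future, pour drug-free plates first, keep separate tubing for FUdR, and stripe the plates with a color code before filling them.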